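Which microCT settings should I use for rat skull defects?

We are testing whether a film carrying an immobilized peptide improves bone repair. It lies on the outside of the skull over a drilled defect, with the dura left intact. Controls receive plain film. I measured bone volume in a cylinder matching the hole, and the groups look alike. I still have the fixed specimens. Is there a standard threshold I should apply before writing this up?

Changing the threshold is unlikely to help, since density separates new and old bone poorly. Where you measure matters more. Skull defects gain bone on the outer surface, at the cut edge and along the dura. Your tethered peptide mainly contacts the first site, yet your cylinder excludes the surrounding outer surface and includes deeper bone the peptide may never influence.

Simply enlarging the cylinder still dilutes the effect. If the contacted tissue supplied a tenth of new bone, a 50% gain there would add just 5% overall.

Establish which tissues touch the film and declare those sites primary before tracing. Decalcify, cut central sagittal sections and stain with H&E. Include 0.5 mm of flanking bone, or more if new growth extends farther. Identify the old cortex by its cement line and collagen alignment, then measure new bone at each of the three sites. Compare films site by site, using one mean per rat.

The dural side contributes over half in small adult mouse defects, but proportions may differ in rats, so calculate them from your controls.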